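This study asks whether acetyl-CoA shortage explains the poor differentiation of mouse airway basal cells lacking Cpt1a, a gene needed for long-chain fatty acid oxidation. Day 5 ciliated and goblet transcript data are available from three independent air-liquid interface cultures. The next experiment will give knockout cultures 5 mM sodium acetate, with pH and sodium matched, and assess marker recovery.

Before measuring metabolites, we will test acetate alone on control cells, because it can block differentiation and conceal rescue despite supplying acetyl-CoA. Using mean log expression, if (supplemented control − knockout)/(control − knockout) approaches zero, we will declare the rescue uninformative and reduce the dose.

Separately, we will inhibit SLC25A1 or ATP citrate lyase in control cells to see whether restricting cytosolic acetyl-CoA reduces day 10 ciliation. Findings differ between laboratories and need local verification, so accepting a null will require reduced histone acetylation and follow-up with knockdown or BMS-303141.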